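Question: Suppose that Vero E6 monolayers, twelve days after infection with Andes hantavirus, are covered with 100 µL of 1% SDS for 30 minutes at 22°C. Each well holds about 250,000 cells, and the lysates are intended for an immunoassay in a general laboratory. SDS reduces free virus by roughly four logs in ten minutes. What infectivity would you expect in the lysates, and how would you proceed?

Model answer: The killing rate was obtained under simpler conditions than those in which it will be applied. Organisms prepared artificially often yield to challenges that they survive in their real setting, because preparation alters them or removes protection. Wheat given prolonged chilling and grown indoors can lose its field resistance to bunt disease, probably owing to the cold.

Here the artificial subject is free virus. Extrapolating to twelve logs in 30 minutes would exaggerate inactivation and wrongly clear the samples for release.

I expect the lysates to remain infectious. Unheated 1% SDS fails on hantavirus-infected monolayers, possibly through shielding in the viscous lysate. Denaturing strength is no guide, since 0.5% NP-40 leaves no detectable virus in the same time. I would therefore validate NP-40 on these cells at the highest load and lowest volume. After two rounds of dilution and 100-kDa ultrafiltration, I would culture the retained material for at least 7–9 days and run an immunostained plaque assay. Release would require growth in saline-treated and spiked controls, none in any treated replicate, and biosafety approval.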